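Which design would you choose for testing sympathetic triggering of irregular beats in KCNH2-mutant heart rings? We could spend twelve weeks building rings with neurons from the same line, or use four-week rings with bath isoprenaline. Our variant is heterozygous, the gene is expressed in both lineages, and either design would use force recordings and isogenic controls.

Ask what the quicker design leaps over. It supplies the output of a step without making the system perform that step, so any abnormality in performing it drops out of the result. Something similar happens in ranking yeast for xylose fermentation under acid stress. Starting with xylose-grown cells can hide improved strains, possibly because it spares them the difficult transition from glucose at which they excel.

For you, the omitted step is transmitter release by mutant neurons, and leaving it out could persuade you that there is no sympathetic trigger.

Spend the twelve weeks. KCNH2 variants can put sympathetic neurons themselves into overdrive, and the two challenges can give opposite answers: isoprenaline lowers beat variability, while neuronal activation raises it, even after propranolol. Only two variants support this, so keep isoprenaline as a separate comparison.

Set a day-40 mutant sympathetic organoid between the arms of each mutant ring, build controls likewise, and culture for six weeks. With 100 nM atropine present, add 30 µM nicotine while recording, and analyse the first 30 seconds, since the response may be brief.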